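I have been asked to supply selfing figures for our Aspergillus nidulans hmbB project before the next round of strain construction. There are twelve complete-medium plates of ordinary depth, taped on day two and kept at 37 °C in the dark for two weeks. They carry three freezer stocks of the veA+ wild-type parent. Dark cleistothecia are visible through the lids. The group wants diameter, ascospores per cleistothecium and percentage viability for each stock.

A selfing score reflects both the strain and the aeration of its plate, and strains differ in how much aeration matters. An hmbB deletion gives tiny, nearly barren cleistothecia when taped or grown at ordinary depth. For that genotype I would need unsealed 9 cm dishes with 40–45 mL of agar, and I would search the colony perimeter at about four weeks.

All three of these stocks are wild type, however, and wild type fruits with or without a seal. The tape gives me no reason to distrust the plates, so I will score them as they are.

I will clean at least ten cleistothecia per stock, measure each, and crush each separately in a known volume. The concentration in the counting chamber multiplied by that volume gives ascospores per body. Then I will spread counted dilutions and calculate viability as 100 × colonies / ascospores plated.

Healthy stocks should give bodies of roughly 180–300 µm, holding 100,000 to a million spores, about 30% of them viable. I will send the figures along with the culture conditions.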